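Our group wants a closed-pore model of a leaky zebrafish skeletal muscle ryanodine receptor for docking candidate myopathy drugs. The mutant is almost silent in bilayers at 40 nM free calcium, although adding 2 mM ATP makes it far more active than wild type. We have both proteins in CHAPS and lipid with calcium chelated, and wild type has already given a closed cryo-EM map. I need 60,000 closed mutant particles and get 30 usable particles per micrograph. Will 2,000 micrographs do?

That budget works only if every particle is closed, and your ATP recordings give reason to doubt it. They reveal a sensitized channel. The CHAPS preparation can supply enough of a push to open most copies of such a mutant without any agonist, while leaving wild type closed.

Run a mutant pilot with exactly the detergent, buffer, support and processing used for wild type. Identify closed classes from the gate radius and inner helices, since the cytosolic shell can mislead.

Divide the required particles by the product of particles per micrograph and closed fraction. If that fraction were 0.2, you would need 60,000/(30 × 0.2) = 10,000 micrographs, plus extra in case the mutant resolves poorly. If no closed class emerges, try calcium-free calmodulin on both proteins, and note its presence in your docking model.

Read the fractions only against matched wild type. They should follow the order of the ATP responses, but they do not measure leak in the fish. Support for this effect is narrow, and some disease mutants stay closed, so let the pilot establish what your zebrafish protein does.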